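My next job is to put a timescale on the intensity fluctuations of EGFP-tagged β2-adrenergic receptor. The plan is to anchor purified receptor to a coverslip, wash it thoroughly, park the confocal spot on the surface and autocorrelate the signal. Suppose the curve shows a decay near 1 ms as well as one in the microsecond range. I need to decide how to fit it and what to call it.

At a living cell's membrane, this receptor's millisecond decay comes from intracellular diffusion, and I would fit slow 2D plus fast 3D diffusion with a microsecond photophysics factor. But my molecules are anchored, with no cytoplasm above them and loose material washed away. Nothing fluorescent can diffuse through the spot, so the ordinary blinking interpretation holds. I will fit G(τ) = A₁·exp(−τ/τ₁) + A₂·exp(−τ/τ₂) + G∞, giving each decay an amplitude and a relaxation time above a shared offset, and report the millisecond time as blinking.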